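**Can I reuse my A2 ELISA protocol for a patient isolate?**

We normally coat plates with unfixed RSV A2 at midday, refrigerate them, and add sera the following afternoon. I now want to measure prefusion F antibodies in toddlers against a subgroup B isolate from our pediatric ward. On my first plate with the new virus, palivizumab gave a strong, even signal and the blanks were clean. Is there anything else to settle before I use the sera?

**Best answer:** Change the coating step. Coat in PBS for one to two hours at a controlled 20 °C, then block and run the plate straight away.

Clinical isolates often tolerate 4 °C worse than 20 °C, so success with A2 may not transfer. A sensitive isolate can lose around half its prefusion readout during a day in the fridge, which would probably depress your titers. Palivizumab cannot reveal this, because it binds both F conformations.

If you need the overnight schedule, test both temperatures at baseline, 12 hours, 24 hours and your actual duration. Probe triplicate wells with prefusion-specific AM22 (P) and matching wells with palivizumab (T). Subtract background, calculate P/(P + T), and divide by the baseline value. Take the condition closest to 1 that still gives adequate T. If both fall well short, stay with same-day coating. Keep both antibodies on every serum plate.

The conformational evidence is narrow and concerns suspended virus, so treat my buffer and timing as starting points to check in your own wells.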